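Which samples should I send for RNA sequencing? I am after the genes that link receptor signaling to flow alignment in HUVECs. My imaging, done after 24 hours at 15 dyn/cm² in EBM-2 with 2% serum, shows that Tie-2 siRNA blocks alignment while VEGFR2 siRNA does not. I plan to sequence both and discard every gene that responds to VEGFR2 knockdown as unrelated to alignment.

That filter could discard genes you want. VEGFR2 knockdown does impair alignment and elongation in M199, with or without growth supplements. Your EBM-2 condition hides this requirement, even though shear still phosphorylates the receptor. Tie-2 is needed in both.

Before sequencing, image control cells and both knockdowns in each base, matching donor, shear and 2% serum, and switching media four hours before flow. Test the interaction between medium and knockdown, since independent confirmation is lacking. If it holds, sequence from both media and keep the VEGFR2-responsive genes as candidates.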